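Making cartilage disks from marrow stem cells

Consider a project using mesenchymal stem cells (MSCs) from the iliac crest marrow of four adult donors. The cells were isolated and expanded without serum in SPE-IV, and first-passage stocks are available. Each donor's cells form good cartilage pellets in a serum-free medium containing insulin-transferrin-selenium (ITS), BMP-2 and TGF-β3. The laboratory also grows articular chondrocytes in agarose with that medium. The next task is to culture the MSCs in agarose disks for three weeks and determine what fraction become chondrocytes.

A quick transfer into the pellet medium could make these donors look poorly chondrogenic when their cells have simply died. That medium can fail to sustain serum-free-expanded marrow MSCs in agarose by day 10, although pellets and embedded chondrocytes thrive in it. Lost cell contact and anchorage are possible but unproven causes.

The essential precaution is to keep 5% SPE-IV in the medium throughout induction, which preserves viability and still permits differentiation. The protective ingredient is unknown, so albumin-containing ITS+ cannot be assumed to substitute.

1. Supplement high-glucose DMEM with 5% SPE-IV, 1% ITS, 1 mM sodium pyruvate, 50 µg/mL ascorbate-2-phosphate, 100 nM dexamethasone, 1% penicillin/streptomycin, 50 ng/mL BMP-2 and 10 ng/mL TGF-β3.
2. Suspend first-passage cells at 9 million/mL in 2% low-melting agarose. Cast 100 µL disks and place them in 24-well plates, reserving a few to grow without SPE-IV.
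3. Feed daily for three days, then every two to four days until day 21.
4. Near day 10, compare live/dead staining of intact disks from both media. This check matters because the benefit rests on one laboratory's observations at one dose, and its size is uncertain. With another expansion medium, titrate around 5%, checking survival and differentiation.
5. On day 21, digest each disk in 500 µL of 100 U/mL agarase for one hour at 37°C.
6. Apply a fixable viability dye, stain surface integrin α10, then fix, permeabilize and stain procollagen IIB for flow cytometry.

Report the IIB-positive fraction of live cells. Total type II collagen includes the nonchondrogenic IIA form, while α10 alone undercounts conversion. About half the released cells may be dead, possibly from the release itself, so judge culture survival only in intact gels. Collagen may still be entirely intracellular at this stage, and absent matrix does not establish failure.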